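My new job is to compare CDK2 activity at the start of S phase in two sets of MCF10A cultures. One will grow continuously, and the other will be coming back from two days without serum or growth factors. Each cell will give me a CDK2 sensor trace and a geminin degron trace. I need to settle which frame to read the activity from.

The natural choice is the frame where geminin starts rising. That works for my growing cells. In the returning cells, though, median EdU only shows up around an hour later, so I would be scoring them before detectable synthesis.

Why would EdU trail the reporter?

The reporter tells me that APC/C-Cdh1 has turned off, which is a separate event from making DNA. The reason for the gap is unsettled. Replication could begin late, or begin promptly but too weakly, or in too few cells, to shift the median. So I can't declare those EdU-negative cells G1.

The hour is also too loosely established to borrow. I'll film both cultures together under one onset rule and finish, as cells enter S phase, with 15 minutes of 10 μM EdU. After fixing, staining and matching, I'll plot median EdU by time since onset, with over 50 cells per bin, and judge both curves by the same criterion across replicates.

Unless both rise at onset, my figure will say "CDK2 activity at APC/C-Cdh1 inactivation".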